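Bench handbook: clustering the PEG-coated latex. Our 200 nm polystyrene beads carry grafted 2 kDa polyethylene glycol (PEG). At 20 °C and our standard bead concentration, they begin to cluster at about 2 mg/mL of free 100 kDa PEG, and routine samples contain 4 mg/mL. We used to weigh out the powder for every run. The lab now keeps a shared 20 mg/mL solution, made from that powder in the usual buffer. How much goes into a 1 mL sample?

1. Confirm the chain length. Replacing 100 kDa PEG with 2–8 kDa PEG can raise the dose for grafted beads 40–50-fold. This stock is still 100 kDa, so the established dose applies.
2. Calculate the ordinary dilution, because only the dispensing has changed. The stock volume is 1 mL × 4/20, or 200 µL.
3. Add the usual amount of beads and make up to 1 mL with buffer, because bead concentration affects onset.
4. Inspect by microscopy after a day or longer, because long chains give slowly developing clusters that may never settle.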